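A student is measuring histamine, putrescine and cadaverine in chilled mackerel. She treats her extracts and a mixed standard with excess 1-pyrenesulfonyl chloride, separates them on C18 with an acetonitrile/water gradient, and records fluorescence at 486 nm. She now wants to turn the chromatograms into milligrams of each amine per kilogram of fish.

**How many amine peaks should she expect?**

She should expect five. Putrescine and cadaverine give one each, while histamine can give three widely spaced, doubly labelled products, all showing excimer fluorescence.

**How does she identify histamine's peaks?**

The pattern is not widely tested, so she runs histamine alone against a reagent blank, searching the whole gradient for excimer peaks that grow with concentration.

**How should she integrate them?**

She sums them in standards and extracts, because one peak's share may vary. The last closely follows cadaverine and could inflate it, so their resolution must reach 1.5.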